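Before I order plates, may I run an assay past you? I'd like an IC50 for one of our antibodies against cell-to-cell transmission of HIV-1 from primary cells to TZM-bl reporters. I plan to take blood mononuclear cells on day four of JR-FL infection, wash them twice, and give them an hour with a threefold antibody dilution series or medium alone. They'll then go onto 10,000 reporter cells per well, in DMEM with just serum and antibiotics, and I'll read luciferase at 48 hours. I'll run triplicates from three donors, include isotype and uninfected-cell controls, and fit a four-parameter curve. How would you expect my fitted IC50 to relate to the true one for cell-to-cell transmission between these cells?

I'd expect your fitted IC50 to be close to the true cell-to-cell value, within ordinary donor and assay variation.

My first thought is that the washed cells will keep shedding virus over those 48 hours. Free virions are often easier to neutralize, so if they supplied much of the luciferase signal, they would pull your IC50 down. But would they supply much here? Free JR-FL infects TZM-bl cells inefficiently without help from a polycation such as DEAE-dextran or from spinoculation, whereas transfer across cell contacts needs neither. Your medium contains only serum and antibiotics, there is no spin step, and washing removes the virus accumulated beforehand. Newly shed particles should therefore contribute only a small share of the signal, too little to move the midpoint appreciably.

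The hour of preincubation puts antibody in place before contacts form, and your controls cover background and nonspecific inhibition. Subtract the uninfected-cell signal, normalize to medium alone, and fit each donor separately. Keep the medium as it is, and go ahead and order the plates.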